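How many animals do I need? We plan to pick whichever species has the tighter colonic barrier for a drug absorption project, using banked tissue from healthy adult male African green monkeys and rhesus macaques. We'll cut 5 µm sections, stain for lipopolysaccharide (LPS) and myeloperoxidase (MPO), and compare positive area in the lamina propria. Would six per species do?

Best answer: Before counting animals, ask what else feeds your score and differs between your groups. Whichever group has more of that ingredient gets credited with the property you meant to measure, however large the sample. In games that reward partners for pressing buttons together, pairs who merely race look well coordinated, because fast reactions are naturally alike.

Your stains register retained material and resident cells along with leakage. As it happens, healthy green monkeys show more colonic LPS and MPO than healthy rhesus, overlapping some rhesus with chronic SIV, despite intact epithelium and nearly clean distant nodes. The evidence is limited, but you could well reject them for a leak they don't have.

Base your sample size on variation in a direct measure. Stain claudin-3, trace three or four stitched stretches of epithelium at 100×, and calculate the percentage of length damaged. Check for spread by staining axillary nodes for LPS and E. coli. Keep colonic LPS and MPO only as each species' own baseline for judging later changes.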